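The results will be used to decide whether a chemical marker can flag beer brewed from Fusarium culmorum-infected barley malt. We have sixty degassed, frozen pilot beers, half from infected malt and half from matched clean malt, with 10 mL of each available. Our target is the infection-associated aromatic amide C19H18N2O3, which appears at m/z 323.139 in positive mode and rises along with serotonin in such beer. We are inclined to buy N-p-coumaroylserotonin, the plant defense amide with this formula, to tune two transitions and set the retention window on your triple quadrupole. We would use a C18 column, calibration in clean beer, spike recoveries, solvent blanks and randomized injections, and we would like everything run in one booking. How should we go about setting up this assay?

The formula C19H18N2O3 gives a protonated ion at m/z 323.139, so N-p-coumaroylserotonin fits the mass. Every isomer fits equally well, however. The accompanying rise in serotonin adds little, because infection stimulates tryptophan metabolism broadly, and barley makes defense amides from several indole amines and from cinnamic as well as hydroxycinnamic acids.

That uncertainty affects the transitions directly. Coumaroylserotonin cleaves at the amide to give a coumaroyl ion at m/z 147, with a serotonin-derived ion at 160. Moving one oxygen from the acyl ring to the indole half gives a cinnamoyl amide of a doubly oxygenated tryptamine, with the same precursor mass but an acyl ion at 131 and probably a different retention time. A method tuned on the purchased compound could miss it entirely. Calibration and spike recoveries would still look excellent, since they test only the added standard, and a useful marker could be rejected as absent.

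Other concerns are smaller. Beer suppresses ionization, but calibration in matched clean beer and spike recoveries address that. Solvent blanks reveal carryover, while randomization keeps drift from tracking infection status. Volume is ample, since taking 0.2 mL from each beer for pools uses only two percent of each sample.

The assay should therefore be tuned on the peak in the beer, with the booking starting with a short comparison of an infected pool, a clean pool and the purchased standard. Collect product ion spectra of m/z 323 across the whole gradient, locate the peak elevated by infection, and inject the infected pool spiked with standard. If retention and fragment ratios agree, run all sixty as proposed. If they differ, take both transitions and the window from the native peak, check linearity by diluting the infected pool in clean beer, and report relative responses for an unidentified isomer. That still tests whether it flags infected malt. A mismatch is a substantial possibility, though not a certainty, and the comparison should cost only a few hours of the same booking.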